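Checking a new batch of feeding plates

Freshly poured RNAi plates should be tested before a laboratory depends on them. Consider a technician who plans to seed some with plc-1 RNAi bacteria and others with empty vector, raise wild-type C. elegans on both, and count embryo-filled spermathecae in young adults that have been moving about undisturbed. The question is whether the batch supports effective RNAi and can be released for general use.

The choice of readout depends on the conclusion it must support. Counts are insufficient when a normal value is used to deny a gene any role in spermathecal contraction. Knockdown of gpb-2 illustrates this, since it looks normal in freely moving animals but causes about one transit in two to fail in animals immobilized for filming.

The plate test, however, uses plc-1. Effective knockdown of this gene fills essentially every spermatheca even while the worms crawl, so the count gives a clear answer and movies are unnecessary.

Seed several plates from across the batch with each bacterial strain, add synchronized larvae, and grow them together to young adulthood. Score each spermatheca as occupied or empty and calculate the percentage occupied on each plate. Expect about 20% with empty vector and close to 100% with plc-1 RNAi. If plc-1 falls well short, repeat with a fresh culture on both new and trusted plates to separate a bacterial problem from a plate problem. If both treatments give their expected values, release the batch.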